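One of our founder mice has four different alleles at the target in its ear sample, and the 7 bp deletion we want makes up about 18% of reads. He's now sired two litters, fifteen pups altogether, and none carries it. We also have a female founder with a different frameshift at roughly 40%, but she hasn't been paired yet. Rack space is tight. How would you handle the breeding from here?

I'd pair the female with a wild-type male now, provided her frameshift should knock out the gene just as well. If your male transmitted at 18%, fifteen negative pups would happen only about 5% of the time, so his germline probably carries less than his ear suggests.

Stop breeding him, but keep him until she transmits. If you need that exact deletion, screen his sperm by amplicon sequencing and freeze some for IVF, or allow him two last litters.

She may be mosaic too, so give her two or three litters. Genotype before weaning to save cages, and sequence the carriers, since founders can pass on alleles the ear missed. Keep two or three F1s with the same frameshift, backcross them, and retire both founders.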